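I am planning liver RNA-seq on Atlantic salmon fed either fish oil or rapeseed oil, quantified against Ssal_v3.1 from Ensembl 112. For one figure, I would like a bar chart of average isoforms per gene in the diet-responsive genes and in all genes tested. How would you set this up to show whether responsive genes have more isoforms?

Before drawing bars, make a frequency table of distinct transcripts per gene from the complete GTF, with no expression filter. You will see it end at ten. That is no evidence that salmon genes stop at ten isoforms, yet a plain average treats each of those tens as exact and may understate either group.

Plot the two distributions instead, keeping every tested gene and calling the final category "ten or more". Print the percentage of diet-responsive genes and of all tested genes in that category directly on the figure.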